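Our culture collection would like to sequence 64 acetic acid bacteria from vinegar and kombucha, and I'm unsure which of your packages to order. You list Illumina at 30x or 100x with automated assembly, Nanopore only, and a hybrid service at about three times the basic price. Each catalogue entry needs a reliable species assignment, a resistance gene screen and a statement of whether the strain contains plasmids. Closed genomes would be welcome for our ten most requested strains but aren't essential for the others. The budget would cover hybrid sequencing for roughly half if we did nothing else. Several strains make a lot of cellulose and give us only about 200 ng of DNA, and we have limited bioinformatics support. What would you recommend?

I'd order hybrid sequencing for your ten most requested strains and Illumina 100x with automated assembly for the other 54. At the basic rate that totals 84 price units against your budget of about 96, so it fits if 100x costs no more than about 20% extra. Otherwise, 30x is adequate for species assignment and resistance screening.

Plasmids are the weak point, because acetic acid bacteria often carry several, rich in repeats and poorly represented in PlasmidFinder. Automated assembly can also occasionally drop a whole plasmid that is present in the reads. For drafts, report "plasmid sequences detected" or "none detected in the short-read assembly". If every entry needs a firmer statement, Nanopore only is better wherever DNA permits, using a rapid library without size selection to help retain small plasmids.

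Your 200 ng is normally ample for Illumina but marginal for hybrid. Growing cellulose producers with about 0.1 to 0.2% (v/v) filter-sterilised cellulase and washing the cells before extraction usually improves yield. Quantify by Qubit and try two or three difficult strains first.

Ask for the quote to include analysis: comparison with type strain genomes by ANI or TYGS, AMRFinderPlus for resistance genes, and geNomad or MOB-suite for plasmids. For strains with no plasmid hits, add plasmidSPAdes reassembly and read mapping to related plasmids, though neither proves absence. TYGS and Galaxy are free web options if that costs too much. Word negative screens as "no known resistance genes detected", since databases cover this group thinly.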